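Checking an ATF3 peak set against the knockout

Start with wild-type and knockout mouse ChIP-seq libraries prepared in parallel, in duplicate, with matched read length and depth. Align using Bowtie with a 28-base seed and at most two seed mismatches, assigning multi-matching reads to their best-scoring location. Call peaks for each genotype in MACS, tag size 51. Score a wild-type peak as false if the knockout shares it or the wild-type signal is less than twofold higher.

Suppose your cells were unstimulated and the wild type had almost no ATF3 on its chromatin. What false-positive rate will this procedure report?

If the wild type has almost no ATF3 on its chromatin, I am effectively comparing two background immunoprecipitations. MACS will still find peaks, because open chromatin, highly transcribed regions, collapsed repeats and anything else the antibody recognises all produce local pile-ups. These should appear at similar strength in both genotypes, so they will be scored as false. The rate is the fraction of wild-type peaks rejected, and I have very few real peaks to dilute that fraction.

I wonder first whether keeping multi-matching reads distorts the comparison. It can create peaks over repeats, but with the same read length, depth and alignment settings, it should create much the same ones in the knockout. To lower the rate appreciably, it would have to favour the wild type by twofold at many sites, which is unlikely unless the mice differ substantially in genetic background.

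Sampling noise seems more relevant. Peaks are selected for being high in the wild type, so a marginal one might have twelve reads there and five in the knockout by chance, escaping both filters. That will pull the reported rate somewhat below the true one. For it to reverse the result, though, most calls would have to be such flukes, whereas recurrent artefacts should dominate a sensibly thresholded set. Checking that survivors appear in both duplicates should expose most of them.

I therefore expect a very high false-positive rate, approaching 100% for reproducible peaks and somewhat lower if weak calls are included, probably from a fairly small peak set. That would correctly describe these unstimulated samples, but it would say little about how well the antibody performs when ATF3 is present. To learn that, I would repeat the comparison after inducing ATF3, and I would report the peak counts alongside the percentages.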